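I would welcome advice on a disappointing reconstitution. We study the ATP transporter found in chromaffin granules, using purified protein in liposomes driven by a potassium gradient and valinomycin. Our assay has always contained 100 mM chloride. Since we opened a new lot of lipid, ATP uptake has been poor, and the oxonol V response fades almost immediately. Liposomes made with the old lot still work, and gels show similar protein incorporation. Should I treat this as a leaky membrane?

Yes, start with leakage. That much chloride would be a concern in native granule membrane vesicles driven by the V-ATPase. There, uptake collapses above an optimum that depends on ATP concentration, even though most of the potential remains. You are using purified transporter with a potassium diffusion potential, a system that shows no clear inhibition at high chloride. Your fading oxonol response can be read in the usual way.

1. Prepare liposomes from both lipid lots on the same day, with and without protein, using identical potassium loading and detergent removal.

2. Add valinomycin and follow oxonol V for the full length of an uptake incubation.

3. If the new lot loses its potential even without protein, replace the lipid. If it fails only with protein, extend detergent removal and try a lower ratio of protein to lipid.

4. Once the potential holds, repeat uptake in your existing buffer, subtracting controls without a potassium gradient.

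If potential and transport recover together, you have good support for lost driving force as the explanation.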